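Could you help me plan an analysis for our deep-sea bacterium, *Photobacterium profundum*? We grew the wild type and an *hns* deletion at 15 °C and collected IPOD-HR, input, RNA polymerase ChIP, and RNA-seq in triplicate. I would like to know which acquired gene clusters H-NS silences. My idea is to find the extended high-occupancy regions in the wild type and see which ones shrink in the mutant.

Start by searching the wild type for long depleted regions alongside the enriched ones. Your organism is related to *Vibrio cholerae*, where AT-rich acquired DNA overlapping H-NS is often underrepresented at the extraction interphase. The enriched domains there are also quiet, but have higher GC content and an excess of metabolic genes. Your current plan could follow the wrong regions and expect the wrong change.

**Build two sets.** View any established silent clusters to learn their sign. Smooth the robust z-scores with 256 bp and 512 bp windows, and set an initial cutoff at the finer track's 90th percentile (75th for a permissive set). Open a domain where the coarser track's median across at least 1,024 bp clears it. Widen the domain while the median remains above it, never passing a zero crossing. Do the same on scores multiplied by −1, with newly derived cutoffs.

**Clean them.** Go back to IPOD versus input and discard negative calls that are not depleted there. Subtracting polymerase can make strongly expressed operons look depleted. Keep only domains with little transcription, consistency across your triplicates, and enough uniquely mapped input, masking ambiguous repeats as missing.

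**Characterize them.** Without preselecting AT-rich calls, compare each set with the remaining genome for AT content, mobile elements, and any known binding sites. Use permutations that keep domain lengths intact. Carry both sets forward, with the negative one as your leading candidate.

**Bring in the mutant.** Measure everything inside the wild-type coordinates. Your main evidence is a gain in polymerase occupancy and RNA. A trough caused by H-NS should become shallower, so do not demand a falling score. Plot every domain, since a few may switch on while the mean hardly shifts.

This last test matters because the *Vibrio* assignment leans on another strain's ChIP-seq, and why those complexes are depleted remains unproven.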